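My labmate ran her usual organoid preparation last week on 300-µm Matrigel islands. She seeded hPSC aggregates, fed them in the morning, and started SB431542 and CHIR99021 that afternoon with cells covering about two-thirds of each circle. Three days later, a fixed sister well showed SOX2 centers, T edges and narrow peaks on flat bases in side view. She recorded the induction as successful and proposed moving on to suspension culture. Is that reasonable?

Yes, her call is sound. Correct markers can mislead when islands are full at induction, because such colonies usually pattern normally yet grow into domes. Hers were about two-thirds covered, which is past halfway with matrix to spare, and the side views confirm protrusions independently of the stain. Nothing calls for reseeding or a change in timing. She should free the protruding colonies gently without enzymes, place one in each low-attachment well, and give them 20 ng/mL bFGF for six days as usual.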